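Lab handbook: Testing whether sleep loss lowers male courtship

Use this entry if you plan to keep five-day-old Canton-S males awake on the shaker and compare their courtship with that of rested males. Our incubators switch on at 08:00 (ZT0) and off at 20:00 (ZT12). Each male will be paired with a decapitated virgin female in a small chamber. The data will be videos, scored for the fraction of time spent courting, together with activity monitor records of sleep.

1. Set the main shaker to run from 20:00 until noon the next day (ZT12-ZT4). Sixteen hours severely impairs courtship. Do not stop at 08:00, because shaking for the night alone leaves morning courtship roughly intact and invites the false conclusion that sleep loss has no effect. A 12-hour run from midnight to noon (ZT16-ZT4) also reduces courtship, though the reason is unknown, since both deprivation time and test time move.

2. Shake intermittently for a total of about 15 seconds per minute. Over 16 hours, this delivers four hours of motion.

3. Shake a second group from 04:00 to noon (ZT20-ZT4), at the same intensity, for 30 seconds per minute. This matches the total motion and the end time. These males lose less sleep and court much more, which rules out the amount of shaking as the explanation.

4. Keep a third group undisturbed on the same light cycle. They provide normal courtship at the hour of testing.

5. Leave some males from each group in activity monitors after noon. Compare their sleep with the same hours on the previous day. Expect rebound sleep after the 16-hour treatment and none after the eight-hour treatment.

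6. At about 12:30, film the remaining males with females for ten minutes. Mix the groups across each recording so that none is consistently tested later.

7. Score walking as well as courtship. Males shaken for 16 hours still move but are slower, so the impairment should not be described as specific to courtship.

8. Compare the 16-hour group with both controls, and report lower courtship as an effect of prolonged deprivation by shaking that total motion does not explain. If you want to attribute it to sleep loss alone, repeat the experiment with a non-mechanical deprivation method, because a longer disturbance could also add stress or fatigue.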